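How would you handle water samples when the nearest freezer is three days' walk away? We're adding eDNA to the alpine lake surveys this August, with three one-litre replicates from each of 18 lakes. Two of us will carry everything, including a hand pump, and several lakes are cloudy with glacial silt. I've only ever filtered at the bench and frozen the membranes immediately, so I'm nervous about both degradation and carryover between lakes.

Filter at each lake and preserve the filters at ambient temperature. I'd use enclosed 0.45 µm Sterivex capsules, push out the water with air, add about 2 mL of Longmire's buffer, then cap and bag them individually. Kept shaded, they last for weeks. Warm the buffer if it precipitates. Drying membranes on silica gel also works and is cheaper.

For silty lakes, bring spares and pool two or three filters per replicate, recording the volume. Include inhibitor removal at extraction.

To prevent carryover, pack a sealed kit for each lake with gloves, collection bags and intake tubing, and keep the pump downstream of the filter. Run a blank of DNA-free water at each lake, or at least daily. Practise on muddy water before leaving.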